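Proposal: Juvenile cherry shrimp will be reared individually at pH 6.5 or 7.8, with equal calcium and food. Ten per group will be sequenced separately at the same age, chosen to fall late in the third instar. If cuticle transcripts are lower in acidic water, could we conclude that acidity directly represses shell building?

Review: This takes one snapshot of a quantity that rises and falls on its own. In such a snapshot, a peak that comes later is indistinguishable from one that is smaller. Cuticle transcription follows the molt cycle, so slightly delayed shrimp could look repressed while going on to build normal shells.

The conclusion therefore needs more support. Daphnia broods matched for age and instar can fall into molt sub-stages, unbalanced across treatments, that shape expression more than predator cue does. To check for this in shrimp, validate the premolt markers kkv and nvd1 against staging by the tail-fan setae, then measure them in every animal. Compare within shared, replicated sub-stages and adjust for the remaining marker variation. Keep the cuticle genes, which may respond to both influences. Because adjustment removes any effect acting through delay, also analyze phase as an outcome of pH.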